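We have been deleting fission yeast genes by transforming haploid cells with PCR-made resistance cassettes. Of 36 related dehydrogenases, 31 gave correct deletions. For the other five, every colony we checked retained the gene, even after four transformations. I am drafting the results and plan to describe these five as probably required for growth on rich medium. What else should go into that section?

Change that description to "undetermined, no deletion recovered". A cassette that targets poorly will do so in all four transformations, and your colonies cannot distinguish that from a lethal deletion.

First, work out how much a failure tells you. Estimate f, the share of known nonessential genes that your protocol fails to delete. If a fraction p of the family is essential, the chance that a failed target is essential is p / [p + (1 − p)f]. Supposing p were 0.05 and f were 0.1, it would be only about a third. Overlapping enzyme activities make a low p plausible, though you need your own controls for f.

Next, check for verified deletions made elsewhere under comparable conditions. For genes still open, delete one copy in a diploid, confirm both junctions, sporulate and dissect tetrads. Growing haploids that carry the verified deletion establish dispensability on that medium, even if the colonies are small. Consistent death of the deletion spores, ideally rescued by a plasmid copy, supports essentiality. Count only genes confirmed by such a test as required.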